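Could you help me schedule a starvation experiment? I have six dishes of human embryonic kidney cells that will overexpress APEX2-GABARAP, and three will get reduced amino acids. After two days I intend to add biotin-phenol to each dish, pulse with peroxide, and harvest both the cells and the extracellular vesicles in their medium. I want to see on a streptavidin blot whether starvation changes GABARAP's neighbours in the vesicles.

Move the medium harvest ahead of the labelling. With this fusion in HEK293 cells, treating the dish biotinylates the cells but leaves the vesicles without detectable label, although the vesicle preparation contains the enzyme. Both your groups would lack vesicle signal, however good their lysates looked. Vesicles labelled as a pellet do give a signal.

Grow the cultures for 48 h with exosome-depleted serum, then take off the untreated medium. Spin it for 10 min at 300 × g and 20 min at 2,000 × g. Reduce its volume tenfold in a centrifugal concentrator (2,500 × g, 12 °C) and bring the vesicles down with a polymer precipitation reagent.

Give each pellet biotin-phenol and H2O2 at your normal live-cell doses and times, then quench, keeping it intact throughout. Lyse in RIPA and probe with streptavidin-HRP, and also for the fusion, Alix, CD81 and calnexin, which reveals cellular contamination.

On harvest day, split each dish's medium into two pellets, withhold peroxide from one, and label the cells in a reaction of their own.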